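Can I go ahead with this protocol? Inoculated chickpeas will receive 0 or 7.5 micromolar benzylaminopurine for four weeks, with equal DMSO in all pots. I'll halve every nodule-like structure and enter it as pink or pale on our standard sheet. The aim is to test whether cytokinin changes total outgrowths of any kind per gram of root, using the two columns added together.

Most people would ask about solvent effects, but your matched DMSO covers that. More interesting is that you classify by one trait after a treatment that may give it to other objects, which generally overfills the category you care about. Normal development can create such an overlap too, as when Trpv1-Cre, aimed at mouse pain and temperature neurons, also tags some position sensors in the embryo.

On your roots, mature pseudonodules may well develop pink centres, and even peripheral vascular bundles, without rhizobia. The pink column would then overstate infection, and a question about infection would need stained sections.

For that to hurt you, though, your result must depend on which column a structure enters. You are summing the columns, and pseudonodules belong in your total anyway. Each outgrowth counts once whatever its colour or contents. Run the protocol as written, and report total nodule-like structures per gram.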